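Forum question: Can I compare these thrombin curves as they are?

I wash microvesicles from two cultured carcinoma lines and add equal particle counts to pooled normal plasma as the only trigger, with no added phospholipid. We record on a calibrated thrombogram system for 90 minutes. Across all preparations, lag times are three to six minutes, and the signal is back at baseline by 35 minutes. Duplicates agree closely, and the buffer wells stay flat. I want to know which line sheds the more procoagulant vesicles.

Best answer: Keep your plasma untreated and compare peak thrombin across independent preparations, reporting lag time and curve area alongside it.

Trouble arises with weak vesicles, such as those from healthy donors. The plasma's tissue factor pathway inhibitor damps them, leaving late, unfinished curves that repeat poorly. Those samples need antibodies against the inhibitor, in plasma from low-contact-activation tubes so that blanks stay flat.

Your curves all finish within 35 minutes, so your vesicles already overcome that brake. The software has the tails it needs, and you can use its values.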